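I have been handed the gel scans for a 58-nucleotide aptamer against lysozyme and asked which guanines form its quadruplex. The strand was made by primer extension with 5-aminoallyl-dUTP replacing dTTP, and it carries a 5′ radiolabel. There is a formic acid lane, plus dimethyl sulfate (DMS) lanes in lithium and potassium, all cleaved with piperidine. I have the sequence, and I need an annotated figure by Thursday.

Before numbering anything, I need the aminoallyl-dU positions (X), because X cleaves in both reactions although thymine does not. I will read the ladder as A+G+X and the DMS lanes as G+X. Otherwise, every X I pass going upward pushes my later labels one purine too far towards the 3′ end, or one guanine in a DMS lane. I will mark X separately and score protection only at guanines. Evidence for this cleavage is limited, so if my count is ambiguous, I will probe a thymine version, which should lack those bands.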